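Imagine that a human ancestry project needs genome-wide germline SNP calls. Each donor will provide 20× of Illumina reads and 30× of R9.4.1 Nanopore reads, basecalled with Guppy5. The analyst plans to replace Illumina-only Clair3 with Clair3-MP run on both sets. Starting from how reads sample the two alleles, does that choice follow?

At depth D, each allele of a heterozygote receives about D/2 reads. Nanopore at 10× thus offers only five noisy observations, and at that depth joint calling loses to adequate Illumina data alone. Here it offers fifteen, alongside Illumina's ten. With Nanopore this deep, Clair3-MP improves on Illumina-only Clair3 both overall and for SNPs, so the ratio (1 − joint F1)/(1 − Illumina F1) should fall below one. Labs' results vary, so confirm that figure during ordinary validation on a held-out truth sample. Go ahead and call the SNPs jointly.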